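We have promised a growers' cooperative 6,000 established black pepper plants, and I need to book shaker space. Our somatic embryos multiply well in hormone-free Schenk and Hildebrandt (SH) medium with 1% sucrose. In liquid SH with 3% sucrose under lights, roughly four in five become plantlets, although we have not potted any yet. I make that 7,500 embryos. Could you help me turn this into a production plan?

Your estimate omits deaths after potting. Pepper converted on sucrose develops weak taproots, so expect to lose about half, even with a charcoal rooting passage. Glucose gives thick roots, and nearly all plantlets can survive controlled hardening.

Keep multiplication as it is. Convert in full-strength, hormone-free liquid SH, pH 5.8, replacing all sucrose with 30 g/L glucose. Shake 50 mg of torpedo to cotyledonary embryos in 50 mL per 250 mL flask at 25°C under 16-hour days, renewing the medium on day 15. Around day 30, pot directly into equal parts sand and potting soil, and cover with moistened clear bags for 15 days.

Before booking, take at least three flasks per sugar through your own hardening, scoring root thickness, branching and glassiness. The evidence is narrow, and greenhouse survival may be lower. Then calculate:

Embryos needed = 6,000 ÷ (conversion fraction × survival fraction).

A yield of 0.4 would require 15,000 embryos, whereas 0.9 would require about 6,700. Divide by your embryo count per flask to get the shaker places needed.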